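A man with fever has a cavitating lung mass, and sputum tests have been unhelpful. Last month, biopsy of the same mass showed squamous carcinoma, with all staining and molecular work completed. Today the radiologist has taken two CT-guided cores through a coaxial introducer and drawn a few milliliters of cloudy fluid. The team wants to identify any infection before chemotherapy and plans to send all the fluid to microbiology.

Work out the allocation from what each portion could reveal. A core samples a narrow track and can pass beside tumor, while suction gathers loose cells from around the needle tip. In an undiagnosed mass, fixing some aspirate in formalin for a cell block therefore offers a second chance:

Chance of a new diagnosis = P(undiagnosed cancer) × P(cores miss, given cancer) × P(block detects it, given that miss).

This mass has already been diagnosed and fully characterized, so the first factor is effectively zero. Finding carcinoma again would change nothing, and formalin would make that fluid useless for culture. The team should send it all to microbiology as planned.

Keep the fluid sterile and unfixed. Request bacterial cultures, including anaerobes, along with fungal and mycobacterial cultures, and add tuberculosis PCR if that disease is plausible. Fix the cores in 10% formalin and ask for organism stains, which sometimes reveal what fails to grow. Interpret negative results alongside his clinical course, because these tests together still miss some infections.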